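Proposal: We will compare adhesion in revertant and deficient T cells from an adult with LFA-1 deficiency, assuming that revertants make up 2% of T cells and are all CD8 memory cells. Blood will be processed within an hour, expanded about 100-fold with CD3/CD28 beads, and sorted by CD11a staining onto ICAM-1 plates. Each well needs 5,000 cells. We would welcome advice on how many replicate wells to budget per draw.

Review: Deterioration in transit is the usual fear with patient blood, but processing within an hour answers that.

My concern is that the well count depends on a minority keeping its share while a mixture grows. Any such culture fills with the descendants of whichever cells divide, and long survival in the body is no proof that a cell can still do so.

Here the minority is the revertant memory population. If it stands still while the rest multiply 100-fold, 2% becomes about 0.02%. A million starting T cells would seem to promise two million revertants, or 400 wells, yet would supply at most the original 20,000, or four wells. You would have budgeted for replicates that do not exist.

That is the outcome to expect. In LFA-1 deficiency, revertant memory cells can fail to proliferate with CD3/CD28 or phytohemagglutinin while deficient cells grow normally. The evidence comes from few patients, and terminal differentiation is only a plausible explanation. Sorting before adding beads would remove the competitors, but cannot be expected to restore division.

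Please base the replicate number on uncultured blood. Count the revertants, allow for sorting losses, and assay them directly beside deficient CD8 memory cells from the same draw. Shrink the assay or schedule further draws if wells are short. Budget for expanded revertants only if a small division-dye pilot, with cell counts and separate gates for positive and negative cells, shows that this patient's revertants multiply.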